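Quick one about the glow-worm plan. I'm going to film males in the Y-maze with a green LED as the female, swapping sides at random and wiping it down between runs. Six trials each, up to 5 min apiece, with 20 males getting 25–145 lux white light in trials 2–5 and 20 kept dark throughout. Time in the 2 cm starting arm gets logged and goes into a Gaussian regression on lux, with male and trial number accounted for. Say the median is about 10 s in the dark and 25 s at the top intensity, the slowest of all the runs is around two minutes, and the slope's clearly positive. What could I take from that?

The five-minute limit would matter if males were still sitting in the starting arm when you stopped, because their times would be recorded as too short or dropped. Your slowest run is around two minutes, though, so nothing reached the limit and there is no censoring to correct.

Times with medians of 10 to 25 seconds and a tail out to two minutes will be right-skewed, probably with more spread in bright light. That can affect the Gaussian interval and let a few slow runs pull on the slope. However, the median itself has risen two-and-a-half-fold, so a handful of stragglers cannot explain the result. A fit on log time would describe it better and should agree in direction.

Fatigue or habituation could also slow later runs, but your dark-only males go through the same six trials, which lets the model separate trial number from illumination. The final dark trial also shows whether the exposed males recover.

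You can reasonably conclude that white light delays males leaving the starting arm, with a typical stay about 15 seconds longer, or 2.5 times as long, at 145 lux than in darkness. Report the slope and its interval alongside the medians at each intensity, since the rise need not be linear. That supports light interfering with the start of the approach to a dummy female. The timing alone does not tell you whether males see the LED less well, are dazzled or simply become less active in light, but the delay itself stands.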